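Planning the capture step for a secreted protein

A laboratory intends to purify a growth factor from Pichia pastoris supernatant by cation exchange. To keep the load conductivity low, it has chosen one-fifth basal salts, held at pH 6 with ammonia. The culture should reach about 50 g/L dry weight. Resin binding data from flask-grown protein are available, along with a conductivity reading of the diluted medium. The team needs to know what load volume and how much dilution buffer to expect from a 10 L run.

Correct the medium before sizing the load. It needs about 5 g/L ammonium chloride from the outset, which makes the existing conductivity reading too low. Omitting this salt simplifies loading, but risks sudden proteolysis that leaves nothing to capture. The loss is irreversible and can fall entirely between daily checks.

At pH 5.5 to 6, with all terms in mM:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

The proposed medium gives 1.1 × 78 − 14, or about 70 mM, equivalent to roughly a quarter of the nitrogen in the intended biomass. Ammonia dosing responds to pH and cannot be relied on to preserve a surplus.

1. For each liter, use 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH, plus the normal glycerol and trace salts.
2. Dissolve 5 to 6 g/L ammonium chloride in the medium, then titrate with ammonia and inoculate.
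3. Budget for about 12 mS/cm more initial conductivity. Measure the pilot harvest itself, and dilute an aliquot with loading buffer until it meets the binding conditions. Load volume is supernatant volume multiplied by that dilution factor, and buffer demand is the difference between the two volumes. Diafilter if this is impractical.
4. During the pilot, collect supernatant and measure ammonium every few hours, beginning with the glycerol feed. Replenish ammonium well before it is exhausted.
5. Examine the samples on reducing gels, which expose cuts concealed by disulfide bonds, and harvest when intact protein is greatest. Should breakdown continue with plentiful ammonium, try less biomass and a briefer induction.

This practice derives from a few protease-sensitive proteins and lacks controlled confirmation. Denser, faster or longer cultures may require more nitrogen, phosphate, potassium and magnesium. Lower the supplement for the column's sake only after a side-by-side run shows that the product stays whole.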